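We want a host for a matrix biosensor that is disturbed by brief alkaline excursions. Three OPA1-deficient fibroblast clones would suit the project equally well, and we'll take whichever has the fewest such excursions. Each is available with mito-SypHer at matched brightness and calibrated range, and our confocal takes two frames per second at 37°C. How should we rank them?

Unequal probe performance would be most people's concern, but your matched brightness and range dispose of that.

Comparing mutants through a response that the cell must produce can also mislead, when the response stands for something upstream and the mutation breaks the link. A mitoflash is the pH response to a transient depolarization, and OPA1 loss can remove flashes while depolarizations persist. Reports on this are mixed, so anyone claiming a depolarization rate should check with simultaneous TMRM, counting the drops and the fraction that flash.

Your biosensor, however, is troubled by the alkalinization itself. A clone that depolarizes often without changing its pH meets your criterion just as well as one that seldom depolarizes.

So count flashes with SypHer alone. Film each clone for equal times in three independent sessions, apply one threshold rule based on baseline noise, and choose the clone with the fewest flashes per cell per minute.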